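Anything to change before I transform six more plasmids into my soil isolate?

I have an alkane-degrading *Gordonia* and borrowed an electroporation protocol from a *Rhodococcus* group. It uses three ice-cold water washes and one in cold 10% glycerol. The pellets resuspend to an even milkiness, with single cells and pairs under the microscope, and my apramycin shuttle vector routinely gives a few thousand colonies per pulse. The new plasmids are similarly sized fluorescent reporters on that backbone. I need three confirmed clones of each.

Carry on with the protocol you have.

Borrowing a cold procedure can go wrong with soil actinomycetes that gather into persistent clumps during chilled washes and then give hardly any transformants. For those, washing at room temperature is worth trying early. You describe a smooth suspension of separate cells that transforms well, so you have no reason to alter the temperature or spend time comparing alternatives.

Here is how I would run the batch.

1. Verify the six plasmids, measure their concentrations, and make sure they are in water or a low-salt buffer.
2. Grow the isolate in its normal medium to your normal harvest density. Make enough for eight pulses and a couple of spares.
3. Do your three ice-cold water washes and the cold glycerol wash. Resuspend at your usual density and hold the cells on ice.
4. Set up one aliquot for each reporter, one for the parent vector, and one without DNA.
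5. Pulse with your established DNA amount, cuvette gap and settings. Add broth immediately and allow the usual recovery.
6. Spread both a small measured fraction and a larger one on your apramycin plates, so that at least one gives well-separated colonies.
7. Read the controls first. Nothing should grow without DNA, and the parent vector should be in its familiar range. For your records, transformants per microgram equals colonies / (micrograms added × fraction spread).
8. Restreak five or six colonies per reporter under selection and check for the insert by PCR. Tough cell walls can cause false negatives, so try purified DNA before rejecting a resistant clone.
9. Make glycerol stocks of three confirmed clones for each construct.

If one reporter fails while the parent vector performs normally, investigate that plasmid and its purity, since the control will have shown that the cells were competent.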